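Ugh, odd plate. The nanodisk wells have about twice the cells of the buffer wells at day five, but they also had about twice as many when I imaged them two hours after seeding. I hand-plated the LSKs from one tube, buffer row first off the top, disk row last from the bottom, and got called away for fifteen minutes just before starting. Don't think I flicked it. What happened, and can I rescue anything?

The cells almost certainly settled during those fifteen minutes, so the disk row got the concentrated bottom of the tube. Two hours is far too soon for LSKs to double.

You can rescue a rough comparison by dividing each well's day-five count by its own two-hour count, provided the images cover whole wells or comparable fields. Twice the input and twice the output suggests no large disk effect, though density and treatment are confounded, so treat it as a pilot. Staining for percent LSK is still worthwhile, with the same caveat.

Next time, resuspend just before plating and every few wells, alternate conditions across the plate, and add treatments after the cells. Sorting directly into wells also works. Keep the two-hour imaging, since it caught this.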